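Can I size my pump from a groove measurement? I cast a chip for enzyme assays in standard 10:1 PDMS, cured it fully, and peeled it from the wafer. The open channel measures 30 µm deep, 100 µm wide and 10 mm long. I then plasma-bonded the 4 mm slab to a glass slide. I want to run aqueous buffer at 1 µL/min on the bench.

**Best answer:** Yes, use the 30 µm you measured.

An open-groove measurement misleads when sealing reshapes the material. That happens with solvent-cast poly(vinyl acetate)/cellulose nanocrystal films, which soften in water and can lose most of their channel depth during soaking and warm bonding. Those need an hour of pressing at 90 °C on the mold beforehand.

Your chip is fully cured PDMS joined by plasma. It is crosslinked, takes up very little water, and bonds through a surface reaction that leaves the groove essentially intact. A thick slab also spans a channel of these proportions comfortably, so you need neither extra processing nor a depth correction.

Use the ordinary rectangular-channel estimate, ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)]. Take the viscosity μ as 0.001 Pa·s, the length L as 0.01 m, the flow Q as 1.67 × 10⁻¹¹ m³/s, the width w as 100 × 10⁻⁶ m and the height h as 30 × 10⁻⁶ m. You get roughly 0.9 kPa, or 9 mbar. Add the drop across your tubing, choose a pump that controls well in that range, and do your usual leak check.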